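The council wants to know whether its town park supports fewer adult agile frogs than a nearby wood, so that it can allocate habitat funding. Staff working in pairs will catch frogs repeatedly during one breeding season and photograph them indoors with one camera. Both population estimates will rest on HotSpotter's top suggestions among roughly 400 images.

1. Photograph frogs held briefly under clean, shallow water against a plain base. True matches then nearly always lead the ranking. Dry or swimming frogs yield more missed recaptures, inflating population estimates. Why does water help? Our best guess is that it removes distracting skin shadows.
2. Have your partner hold the ankles, keeping the back upwards and gently straightening the hind legs backwards. An unchanging pose makes leg markings comparable.
3. Keep handling identical, since unequal misses distort the difference between sites. Base the funding advice on estimates obtained this way in both park and wood.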